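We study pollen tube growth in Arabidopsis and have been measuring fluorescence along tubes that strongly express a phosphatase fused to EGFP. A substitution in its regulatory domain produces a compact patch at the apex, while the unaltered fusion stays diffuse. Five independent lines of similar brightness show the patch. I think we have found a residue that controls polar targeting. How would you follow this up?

Start by making both phosphatase versions with mScarlet, a monomer unrelated to EGFP, in otherwise identical constructs. Choose lines with similar expression and compare background-subtracted apex-to-shank ratios across all four fusions.

EGFP can pair with itself, so a substitution that slightly raises apical concentration could let the label build a conspicuous patch. The unaltered fusion would look innocent, and every additional EGFP line would repeat the error. Claim a targeting residue only if the mutant stands out in both colors. Should they disagree, let a monomerized GFP decide, since red fusions can also mislead.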